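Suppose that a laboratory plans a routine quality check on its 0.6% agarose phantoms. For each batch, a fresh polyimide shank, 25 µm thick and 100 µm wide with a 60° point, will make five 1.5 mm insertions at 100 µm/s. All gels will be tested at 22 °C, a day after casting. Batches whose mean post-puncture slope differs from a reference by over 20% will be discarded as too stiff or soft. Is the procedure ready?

Temperature and gel age are the familiar concerns, but both are held fixed.

The weakness lies in judging a material by a measurement made while breaking it. Such a number depends on the route that failure takes, and on rubbing against the tool. Near the boundary between two routes, identical samples can give very different readings.

A 60° point of this thickness lies at such a boundary. The mean of five insertions may mostly count how many went each way. Sound batches would then be rejected as stiff or soft by chance.

The procedure needs revision, because crack mode can govern the slope. Over 1.5 mm, a straight crack advances at almost unchanging force, whereas conical cracking compresses the gel and can make the trace tens of times steeper. Friction can also produce a climb. These patterns have not held uniformly across laboratories, and should be verified locally.

Begin with repeated insertions into one batch, filmed with DiI at 2 mg/mL in ethanol, and record withdrawal forces. If crack mode is responsible for scatter, steep traces should coincide with cones. Substantial withdrawal force would point to friction or adhesion as well. For the stiffness check itself, use indentation before puncture with one fixed tip. Interpret a post-puncture slope only once its crack has been seen and its friction checked.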